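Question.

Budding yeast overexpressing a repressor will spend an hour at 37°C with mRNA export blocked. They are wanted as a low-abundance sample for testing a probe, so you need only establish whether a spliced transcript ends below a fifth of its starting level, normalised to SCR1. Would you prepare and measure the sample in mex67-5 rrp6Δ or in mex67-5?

Model answer. The background treatment may move the readout in the same direction as the repressor. That misleads when the drop must be credited to one of them. Blocking export can expose mature mRNA to the nuclear exosome, depleting an empty-vector control and concealing repression. Reports vary between labs, so anyone measuring repression should check for it.

Here, however, only the amount remaining matters. Exosome decay may well contribute, but a sample below the threshold qualifies whatever put it there.

Use plain mex67-5, since deleting RRP6 would only preserve RNA that nobody wants. Sample at 25°C and after the hour, and check that the normalised ratio is below 0.2.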